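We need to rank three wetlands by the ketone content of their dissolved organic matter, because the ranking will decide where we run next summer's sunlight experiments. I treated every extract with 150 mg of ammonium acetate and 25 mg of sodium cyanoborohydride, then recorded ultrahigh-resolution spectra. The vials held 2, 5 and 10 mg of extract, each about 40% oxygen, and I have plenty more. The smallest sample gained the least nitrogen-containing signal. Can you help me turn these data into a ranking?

A ranking made now could put a wetland last merely because its vial held the least material. Millimoles of oxygen equal milligrams times oxygen fraction divided by 16, so your vials received roughly 40/8, 16/3 and 8/1.6 ammonium/hydride equivalents. Labeling of natural organic matter can decline at high doses, by something like half, and your smallest sample is in the suspect range.

Repeat the reactions with 2 mg portions in 1 mL of anhydrous methanol under argon. Test each wetland at 2/0.4, 10/2 and 50/10 for 48 hours, with replicate reagent-free controls. The evidence for a shared optimum is too thin to skip any site. Acidify in a fume hood, since hydrogen cyanide can form, and extract identically.

For each wetland, use the dose where extracted nitrogen and nitrogen-containing signal both peak. Compare products shifted by 1.0316 Da per ketone after screening against controls. If conversion is poor, lengthen all reactions equally and track the carbon lost. These estimates are approximate lower bounds that include aldehydes, so treat close sites as unresolved.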